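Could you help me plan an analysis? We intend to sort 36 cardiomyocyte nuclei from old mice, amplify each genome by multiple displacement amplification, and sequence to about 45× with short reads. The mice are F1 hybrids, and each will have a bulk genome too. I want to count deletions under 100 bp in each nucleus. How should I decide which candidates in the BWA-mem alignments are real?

Use linkage to nearby heterozygous SNPs, but test how strict to be. In similarly prepared human neurons, rejecting candidates for any reference-looking read on the deletion haplotype loses about 30% of phaseable germline deletions. Permitting one roughly halves that loss while admitting more false calls. Mouse heart may behave differently.

Start with heterozygous deletions known from bulk DNA. In a few nuclei, measure what fraction of the phaseable ones pass with zero violating reads, then with one. Always forbid deletion reads on the opposite haplotype.

The looser setting needs error control in every nucleus. Drop candidates with over 40% inverted phaseable supporting reads, or whose internal germline heterozygous SNPs average over 10% minor-allele reads. For each support count from two upward, divide candidates by phaseable positions with that coverage. Fit a constant for real events plus an exponential decay for errors, and take the lowest cutoff with estimated false discovery below 10%. Exclude nuclei lacking decay or convergence.

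If permitting one read recovers substantially more, adopt it with these controls. If strict linkage misses little, stay strict.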